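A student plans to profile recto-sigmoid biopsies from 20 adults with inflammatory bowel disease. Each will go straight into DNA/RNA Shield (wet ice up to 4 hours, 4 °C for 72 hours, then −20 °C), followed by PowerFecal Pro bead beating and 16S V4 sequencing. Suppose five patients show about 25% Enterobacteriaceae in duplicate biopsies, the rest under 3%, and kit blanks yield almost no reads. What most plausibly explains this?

The most plausible explanation is that those five patients really have a high proportion of Enterobacteriaceae on their recto-sigmoid mucosa. This is a familiar feature of inflammatory bowel disease, and it often affects only a subset of patients.

The healthy colonic lumen is nearly oxygen-free and favours obligate anaerobes. Inflammation makes more oxygen and nitrate available near the epithelium. Facultative anaerobes such as Escherichia coli can respire with both, gaining an advantage while many resident anaerobes decline. Differences in disease activity or recent antibiotic treatment could therefore readily separate five patients from the other fifteen.

Could the bacteria instead have multiplied during the four hours on ice and three days in the refrigerator? Enterobacteriaceae can bloom in unpreserved samples left warm, and moving from 3% to 25% would require roughly an elevenfold gain relative to everything else, or three to four doublings. These biopsies, however, go straight into DNA/RNA Shield, which inactivates bacteria and quickly penetrates such small pieces of tissue. They are also kept too cold for appreciable E. coli growth. Storage is therefore not a credible cause.

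The other observations agree. Nearly empty blanks argue against reagent contamination, and matching duplicates argue against a stray contaminated tube or one unusual patch of tissue. All samples share the same bead beating and primers, so biases from those steps would not create such a large split between patients.

The student should report a patient-specific enrichment of mucosa-associated Enterobacteriaceae and compare it with inflammation scores and medication history. The 25% figure is a share of the bacterial reads, so it does not measure absolute load, and V4 sequencing cannot identify pathogenic strains or establish that they caused the inflammation.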